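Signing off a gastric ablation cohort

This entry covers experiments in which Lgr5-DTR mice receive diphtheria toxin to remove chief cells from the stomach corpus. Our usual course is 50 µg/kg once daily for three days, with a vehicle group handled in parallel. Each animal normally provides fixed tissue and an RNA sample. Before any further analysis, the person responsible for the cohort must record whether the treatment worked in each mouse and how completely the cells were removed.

Sign-off depends on losing cells that stain for gastric intrinsic factor (GIF). Never require a decrease in Lgr5 by qPCR or in situ hybridization. On this schedule, a corpus almost emptied of chief cells can contain as much Lgr5 mRNA as a control. The likely explanation is that injury raises stromal Rspo3, which turns up this Wnt target in the surviving gland and isthmus.

1. **Collect tissue about 24 hours after dosing ends.** Chief cell markers are returning by day three, and a week can be enough for full recovery.
2. **Label sections for GIF, GSII lectin and Ki67.** These reveal chief cells, mucous neck cells and proliferation, respectively.
3. **Count GIF+ cells per vertical gland at matched corpus sites.** Oblique cuts and regional differences distort counts. List GIF+GSII+ cells separately, as they may represent transition or regrowth.
4. **Enter depletion for every mouse.** Use 1 − (GIF+ cells per gland ÷ vehicle mean). Individual values expose failures that a group average would hide.
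5. **Approve animals with near-total loss of basal GIF+ cells.** Controls must retain theirs, which shows that the stain worked. No cutoff is validated, so fix one in a pilot, taking 80–90% as provisional. A preserved GIF+ zone points to failed ablation.
6. **Confirm the loss by morphology.** Absent staining does not by itself establish death. Chief cells should be missing, with increased Ki67 in adjoining cells.
7. **Use RNA as supporting evidence.** Gif should go down and Rspo3 up. Flat Lgr5 in that company is compatible with success.

This guidance has a narrow evidence base, and findings elsewhere are mixed. Lgr5 may also behave differently with other schedules, organs or Rspo3 deficiency, and it can fall after high-dose tamoxifen injury. Whenever you establish the model or change its conditions, follow Lgr5 and an independent cell marker over time to see whether they agree.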